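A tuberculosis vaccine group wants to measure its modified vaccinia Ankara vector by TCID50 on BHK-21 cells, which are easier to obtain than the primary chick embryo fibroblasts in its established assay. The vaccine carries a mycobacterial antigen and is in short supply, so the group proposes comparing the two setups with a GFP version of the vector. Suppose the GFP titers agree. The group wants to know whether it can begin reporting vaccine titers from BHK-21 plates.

**1. What does the agreement establish?**

It establishes that the setups agree for the reporter. A vaccine construct can behave differently. In Newcastle disease virus, a spike-expressing LaSota vector reads lower on HEK293 in DMEM than on Vero in VP-SFM, while the GFP vector reads similarly on both. That evidence does not cover vaccinia, so assume neither a gap nor agreement for this vaccine.

**2. How could changing the insert change the comparison?**

TCID50 requires both that cells become infected and that someone recognizes the infected wells. A construct might cause subtler damage in one setup, or it might infect or spread less well there. More careful scoring could help only with the first problem.

**3. What should the group do?**

It should spend a little vaccine on the comparison. Titrate one stock of the tuberculosis construct in triplicate on each setup, include uninfected controls, and calculate the titers by Spearman–Kärber. Adopt BHK-21 if the vaccine titers agree within replicate scatter, and keep the chick fibroblasts if BHK-21 reads lower.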